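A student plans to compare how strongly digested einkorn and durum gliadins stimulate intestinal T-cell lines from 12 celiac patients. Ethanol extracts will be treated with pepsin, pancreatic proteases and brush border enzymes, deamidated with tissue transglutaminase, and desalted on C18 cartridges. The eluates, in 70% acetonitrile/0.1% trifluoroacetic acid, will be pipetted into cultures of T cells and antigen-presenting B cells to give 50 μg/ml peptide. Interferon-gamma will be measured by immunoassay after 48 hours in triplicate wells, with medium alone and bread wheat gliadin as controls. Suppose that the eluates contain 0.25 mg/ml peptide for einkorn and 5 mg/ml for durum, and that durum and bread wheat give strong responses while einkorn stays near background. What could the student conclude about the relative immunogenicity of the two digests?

The two digests reach the same peptide concentration with very different amounts of solvent. Durum, at 5 mg/ml, needs a 100-fold dilution, leaving 0.7% acetonitrile in the culture, which cells can generally tolerate. Einkorn, at 0.25 mg/ml, needs only a fivefold dilution. Its wells will therefore contain 14% acetonitrile and 0.02% trifluoroacetic acid.

That is roughly 2.7 M acetonitrile, enough to kill or disable both the T cells and the presenting B cells. Interferon-gamma would stay near background even if the einkorn digest were full of stimulatory epitopes. The medium and bread wheat controls cannot reveal this, since neither tests whether cells can respond in that much solvent. Using triplicates and 12 patients merely repeats the same bias.

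Einkorn might really be less stimulatory, and its low peptide yield might reflect more complete digestion, but these cultures cannot establish either point. The student should dry the eluates, redissolve them in the same culture-compatible buffer, remeasure the peptide, and compare dose responses at matched volumes. A viability check and wells containing einkorn digest plus a known stimulus would show whether the cells remain able to respond.

The student can conclude that the durum digest stimulates these lines, but nothing about the relative immunogenicity of the two, because solvent toxicity alone would explain the einkorn result.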